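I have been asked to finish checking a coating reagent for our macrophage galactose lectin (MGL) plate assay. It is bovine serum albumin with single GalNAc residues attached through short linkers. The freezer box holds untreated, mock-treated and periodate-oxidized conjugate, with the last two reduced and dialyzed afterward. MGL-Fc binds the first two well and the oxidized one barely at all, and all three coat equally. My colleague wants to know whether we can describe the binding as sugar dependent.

The usual approach is to read the oxidized sample as sugar-free, which can fail because periodate only cuts vicinal diols. In a complex glycan, inner galactose or GalNAc substituted at position 3 survives, and damage to the outer sugars may make it easier to reach. On something like a galactose-rich hemocyanin, I would expect weak MGL binding to rise.

Could that happen here? Albumin has no glycan chains of its own, and each attached sugar is a single GalNAc. Every one is terminal, and its vulnerable diol is the very pair of hydroxyls that MGL uses to bind. Nothing lies underneath except linker and protein, so there is no resistant ligand to uncover.

The ordinary reading therefore holds. I will subtract the blank wells and express the oxidized signal as a fraction of the mock signal. The mock sample accounts for handling, and equal coating rules out missing protein. I will tell my colleague that binding depends on intact GalNAc and that the oxidized conjugate is a suitable negative control.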